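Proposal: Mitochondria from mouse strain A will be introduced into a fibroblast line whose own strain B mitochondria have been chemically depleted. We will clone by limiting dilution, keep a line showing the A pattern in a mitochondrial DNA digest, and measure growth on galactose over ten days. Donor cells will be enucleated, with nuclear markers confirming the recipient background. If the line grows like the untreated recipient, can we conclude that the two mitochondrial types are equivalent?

Review: Most readers will ask about donor nuclear genes, but enucleation and the marker check deal with those. My concern is that a diluted culture and a single diagnostic site stand in for a whole genotype. A well may have several founders, a faint band may escape notice, and the sequence elsewhere goes unread. Prolonged selection can then magnify what was missed.

Residual B genomes could support growth on galactose and conceal a real deficit in A. Equivalence would therefore be premature.

This is a suspicion borrowed from influenza, where dilution-cloned, digest-typed reassortants can retain both parents' versions of a segment at levels evident on ordinary sequencing. Multiple founders are the probable reason, and extra mutations are also frequent. Your case adds a complication: one cell can carry both mitochondrial types, so recloning alone cannot ensure purity.

Sequence the whole mitochondrial genome from the tested passage, before and after galactose, alongside both parents. Examine the reads for B alleles and new variants, using known mixtures to establish your detection limit. Then reclone, and sequence and assay several subclones, adding lines from independent fusions. Claim similar growth only if it holds across these verified lines.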